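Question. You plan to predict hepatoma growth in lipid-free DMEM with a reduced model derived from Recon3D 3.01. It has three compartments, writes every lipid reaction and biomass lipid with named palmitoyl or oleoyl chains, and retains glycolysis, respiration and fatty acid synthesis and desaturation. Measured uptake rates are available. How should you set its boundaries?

Model answer. A defined medium obliges a network to build its biomass from the listed nutrients. That can fail when biomass calls for a placeholder that no real compound is converted into. The parent model has this defect: its phospholipids need generic Rtotal acyl groups, so growth stops once the triglyceride sink that feeds them is closed.

The reduced model, however, has no generic acyl groups. Its lipids use the very chains that its fatty acid pathways produce, which leaves nothing to bridge.

Use the standard setup. Close sinks and demands, allow uptake only of oxygen and the medium components, apply the measured rates, and keep the default secretion bounds. Then maximise biomass.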